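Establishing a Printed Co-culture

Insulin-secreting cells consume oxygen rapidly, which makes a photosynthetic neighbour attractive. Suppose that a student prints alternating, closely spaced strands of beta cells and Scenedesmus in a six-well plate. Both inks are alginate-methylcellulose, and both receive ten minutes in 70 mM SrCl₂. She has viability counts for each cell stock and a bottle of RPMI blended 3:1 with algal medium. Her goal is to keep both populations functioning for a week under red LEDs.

Ordinarily, culture medium replaces the crosslinking solution directly, yet here that sequence can leave the algae dead within days. Neither compatible ingredients nor a normal initial appearance guarantees survival.

The student should aspirate the strontium, promptly flood the strands with nitrate-based TRIS-phosphate algal medium, and let them stand for five minutes before exchanging it for the blend. The waiting matters, since adding and immediately removing the liquid achieves little. Why this protects the algae remains unexplained, so she should not assume that a saline wash would serve equally well.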